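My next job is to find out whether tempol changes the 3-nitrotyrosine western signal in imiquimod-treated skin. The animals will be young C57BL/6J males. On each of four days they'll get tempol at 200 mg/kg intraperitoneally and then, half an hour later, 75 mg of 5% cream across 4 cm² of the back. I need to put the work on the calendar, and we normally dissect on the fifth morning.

The fifth morning is too late for my question. Tempol pulls this signal down within half an hour, yet by 24 hours it looks like diseased skin again. I can't take the reduced macrophage influx and discomfort from daily dosing as a sign that the marker stays low.

I need diseased controls injected with saline, with the same delay since injection and since cream. Spacing out the injections will let me reach every mouse on time and snap-freeze its skin immediately. I'll schedule collection for day four, about 30 minutes after each animal's dose.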